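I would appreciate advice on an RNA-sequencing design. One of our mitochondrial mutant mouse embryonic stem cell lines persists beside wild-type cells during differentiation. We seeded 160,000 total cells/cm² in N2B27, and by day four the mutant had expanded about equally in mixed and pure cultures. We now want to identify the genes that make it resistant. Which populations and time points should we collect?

Your 160,000 cells/cm² stands out, because such crowding can make an ordinary loser look resistant. Dense wells probably run out of proline, without which neighbours cannot shut down the mutant's life-preserving stress response. You might simply sequence starvation.

Evidence on density is mixed between labs, so check before making libraries. Repeat at 10,000, 20,000 and 40,000 cells/cm² beside your original condition, replacing equal volumes of 0.2 mM proline medium daily. Compare day-four mutant expansion against healthy, density-matched pure cultures. Pursue resistance genes only if the mutant persists in sparse wells where a known loser is eliminated.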